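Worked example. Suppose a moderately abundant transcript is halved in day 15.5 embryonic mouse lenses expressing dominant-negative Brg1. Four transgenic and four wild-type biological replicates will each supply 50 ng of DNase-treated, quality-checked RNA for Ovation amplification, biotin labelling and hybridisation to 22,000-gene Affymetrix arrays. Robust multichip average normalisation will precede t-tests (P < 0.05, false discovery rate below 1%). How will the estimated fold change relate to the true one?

The estimate should be in the right direction and close to the true twofold decrease, though probably a little compressed. As a rough guide, expect a transgenic to wild-type ratio of 0.5 to 0.65.

Amplification could distort the comparison if it treated the two groups differently, or if there were so few starting molecules that chance dominated. Here, 50 ng is ample for this linear method, and a moderately abundant transcript supplies a very large number of copies. Differences in amplification and probe efficiency depend mainly on sequence, so they apply to both genotypes and largely cancel in the ratio.

Moderate abundance also places the signal above background and below saturation. Some nonspecific hybridisation remains after robust multichip averaging, which accounts for the slight pull towards no change.

Testing 22,000 genes affects which ones are declared significant, and the false discovery threshold keeps spurious calls rare, but it does not alter this transcript's calculated ratio. The arrays should therefore report the real halving as roughly a 1.5- to 2-fold fall.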